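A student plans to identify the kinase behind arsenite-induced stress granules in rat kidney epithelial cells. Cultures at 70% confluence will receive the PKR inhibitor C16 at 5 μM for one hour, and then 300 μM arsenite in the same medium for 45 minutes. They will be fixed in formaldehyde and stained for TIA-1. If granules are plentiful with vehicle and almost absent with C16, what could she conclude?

Her inference would run from a distant outcome back to a single enzyme, with only an inhibitor's reputation connecting them. Cellular processes are coupled, so a compound can alter an outcome by routes missing from the pathway diagram. In leaves, for example, streptomycin is used to halt chloroplast protein synthesis, yet it also slows a pigment conversion whose enzyme is made outside the chloroplast, apparently by an indirect route.

Here the diagram runs from kinase to eIF2α phosphorylation to granules, omitting the proteins that keep mRNA soluble. An effect on these could lead her to name PKR as the arsenite sensor, although that is mainly HRI.

She could conclude only that C16 suppresses granules. Under these conditions it does so without reducing eIF2α phosphorylation. Like actinomycin D, it relocates nuclear HuR and TIA-1 to the cytoplasm, a change that accompanies suppression but is not proven to cause it.

She should blot parallel cultures for phosphorylated eIF2α, since a persisting signal places the block downstream or in parallel. She should replace TIA-1 with endogenous YB-1 as her granule marker. Finally, she should measure HuR's nuclear to cytoplasmic intensity ratio after C16 alone and with arsenite, reading a drop relative to vehicle as relocation.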